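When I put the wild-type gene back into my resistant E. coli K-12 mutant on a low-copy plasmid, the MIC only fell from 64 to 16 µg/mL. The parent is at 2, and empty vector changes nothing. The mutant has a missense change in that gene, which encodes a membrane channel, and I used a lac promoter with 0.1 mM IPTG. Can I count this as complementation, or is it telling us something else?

Count it as partial complementation, since you're still eightfold above the parent. The likely explanations, in order, are these:

- The mutant protein interferes with wild type, especially if the channel is oligomeric. Express the mutant allele in the parent and look for a raised MIC.
- Expression is wrong. Titrate IPTG from 0 to 1 mM without glucose, watching for toxicity, or use the native promoter.
- A second mutation contributes. Repair the chromosomal allele, and sequence the genome if the MIC stays above 2.

I'd run the titration first, including a clean deletion (Keio, if available) carrying your plasmid or empty vector. If the deletion is resistant and the plasmid restores it to 2, expression is adequate, and interference or a second mutation remains.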